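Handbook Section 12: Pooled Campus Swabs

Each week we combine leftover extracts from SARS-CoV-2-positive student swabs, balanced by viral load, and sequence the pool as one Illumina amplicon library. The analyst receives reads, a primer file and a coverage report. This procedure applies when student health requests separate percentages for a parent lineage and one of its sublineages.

Routine deconvolution against one barcode per lineage can misdivide these pools, because students' viruses have diverged from their lineage roots and may share mutations across the boundary. A passing coverage report and stable bootstraps cannot exclude this error.

1. Download the entire lineage-labeled mutation-annotated tree, current through the collection week. Retain inferred ancestors, since they can stand in for unsequenced genomes.
2. Run WEPP on the tree, reads, primers and reference. This step matters most, because selecting and fitting individual haplotypes lets extra mutations be explained by genomes that carry them.
3. Let haplotypes under 0.5% merge into their closest candidates, rarest first. Wholesale deletion could lose a real cluster.
4. Total by lineage after fitting, expanding aliases so that renamed descendants are included.
5. Report groups jointly when indistinguishable haplotypes cross them, since the reads cannot support a division.
6. Inspect well-covered alleles that fit badly, as the tree may lack a local variant.
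7. Verify each new split on simulated pools of real genomes. Existing validation is sparse, and simulating lineage roots would conceal the problem.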